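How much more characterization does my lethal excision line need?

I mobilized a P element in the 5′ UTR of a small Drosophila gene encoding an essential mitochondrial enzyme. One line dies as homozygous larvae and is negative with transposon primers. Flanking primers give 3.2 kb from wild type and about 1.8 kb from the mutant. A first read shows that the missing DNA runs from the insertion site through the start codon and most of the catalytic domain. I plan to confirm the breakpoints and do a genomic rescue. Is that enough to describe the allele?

Yes, that should be enough.

More extensive sequencing matters when an excision line has a phenotype but no obvious deletion, or when you want to certify a precise excision as a control. A chromosome that looks perfect at the insertion site can still have a few bases added or missing 1–2 kb away. In those cases you sequence the entire gene and several kilobases around the site, comparing with the parental chromosome, before calling the event precise or blaming the background.

Your line has lost the start codon and most of the catalytic domain of an essential enzyme. That already accounts for recessive lethality, so you have no missing lesion to search for. Follow the standard route.

1. Keep the allele over a GFP balancer, and prepare DNA from nonfluorescent embryos or young larvae, before the homozygotes die.
2. Repeat the flanking PCR on this fresh preparation, with wild-type DNA and a no-template reaction alongside it.
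3. Sequence across the junction on both strands. Note both breakpoints and any extra bases between them, since repair sometimes leaves a short filler.
4. Place the breakpoints on the gene annotation. State which exons and isoforms are affected, and check that no neighboring or nested gene overlaps the deleted interval.
5. Cross in a wild-type genomic transgene containing this gene alone. Score the survival of deletion homozygotes with and without it, using the balancer's markers to tell the classes apart.
6. Report the coordinates, the predicted effect on the protein, the lethal stage and the rescue result.

If the transgene restores viability, you can attribute the lethality to loss of this gene. If it does not, check that it is expressed, and try rescuing the allele over a spanning deficiency, which keeps recessive lethals elsewhere on the chromosome heterozygous. Nothing you describe calls for changing your plan now.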